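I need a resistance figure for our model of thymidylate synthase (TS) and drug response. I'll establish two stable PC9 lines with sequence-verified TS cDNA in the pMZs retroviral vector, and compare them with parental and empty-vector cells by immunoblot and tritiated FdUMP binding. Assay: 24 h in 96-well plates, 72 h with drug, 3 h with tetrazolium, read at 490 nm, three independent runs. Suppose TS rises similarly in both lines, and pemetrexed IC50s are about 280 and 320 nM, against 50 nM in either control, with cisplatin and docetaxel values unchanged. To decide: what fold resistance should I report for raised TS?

Report about sixfold resistance to pemetrexed in TS-overexpressing PC9 cells. The two lines give 280/50 = 5.6-fold and 320/50 = 6.4-fold relative to the empty-vector control, and the parental comparison gives the same values.

The main question with stable lines is whether an integration site or a quirk of selection caused the resistance. That would require two separately established lines to acquire nearly the same pemetrexed shift by accident, while keeping their responses to cisplatin and docetaxel, which is unlikely. The matching parental and empty-vector IC50s also argue against an effect of transduction or selection itself. A general change in growth or tetrazolium reduction would be expected to disturb the other drug curves too.

The result also fits the mechanism. TS is the principal target of pemetrexed, so cells with more enzyme need more drug to suppress thymidylate synthesis. The immunoblot measures the extra protein, and FdUMP binding confirms that it has competent binding sites.

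Calculate each line's ratio against the empty-vector control within each run, then give the geometric mean and confidence interval across the three runs, alongside the measured rise in TS. For the model, use a sixfold increase in the 72 h pemetrexed IC50, from 50 nM to about 300 nM, at that level of TS overexpression.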